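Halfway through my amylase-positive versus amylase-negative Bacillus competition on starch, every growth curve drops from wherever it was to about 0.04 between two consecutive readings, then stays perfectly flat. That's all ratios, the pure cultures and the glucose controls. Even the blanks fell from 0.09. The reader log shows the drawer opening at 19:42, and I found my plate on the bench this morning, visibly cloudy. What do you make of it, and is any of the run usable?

Someone almost certainly took your plate out at 19:42, and the reader carried on measuring an empty carrier. Nothing biological would make the blanks fall too, and 0.04 is presumably the reading without a plate or medium in the beam. The cloudy wells show that your cultures didn't lyse.

Everything before the drawer opened should be usable. Here is what I'd do:

1. Check that the drop spans 19:42. A quick empty read, if the instrument allows it, should reproduce the flat value.
2. Keep the raw file, exclude all later readings, and note why. Subtract blanks using only their earlier values.
3. See how far each curve got. Lag times and maximum growth rates stand wherever the exponential phase was captured, but yields need a plateau. The glucose controls may be complete while slower starch cultures, particularly those with few producers, are cut short.
4. Treat this morning's plate as qualitative. A night without controlled temperature or shaking changes growth, oxygen supply and possibly sporulation, so don't splice a new reading onto the curves or report fitness from it.
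5. Repeat from fresh precultures if you need final yields or strain frequencies. You probably will, since any advantage to the nonproducer may emerge only after enough starch has been broken down.

For the repeat, use the surviving curves to choose your sampling times, and plate at the start and end, because OD alone can't tell you who won. If the strains are unmarked, use starch agar and flood with iodine to score halos, keeping colonies well separated or patching them first so that a producer's halo doesn't cover its neighbours. Today's plate is handy for practising that scoring and finding the right dilutions.

Book the reader for the whole run, and tape a note over the drawer with your name, number and finish time.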